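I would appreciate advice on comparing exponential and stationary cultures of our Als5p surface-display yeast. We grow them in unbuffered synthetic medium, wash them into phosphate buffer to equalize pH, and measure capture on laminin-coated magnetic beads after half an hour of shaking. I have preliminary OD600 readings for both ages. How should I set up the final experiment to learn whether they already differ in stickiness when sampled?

Regrow both cultures in buffered medium and assay them straight from the flask, without ever pelleting them. Als5p is switched on by force, and just one spin and mild resuspension can inflate initial binding by around two-thirds. Washing both cultures identically does not solve this, because the two ages might respond differently.

1. Use synthetic medium with 50 mM buffer at pH 5.5 for both growth and binding. MOPS is usable, but MES holds that pH better. Confirm the pH at each harvest.
2. Take a separate sample for density and throw it away afterward. Match the cultures by gentle dilution with the same medium.
3. Suspend the cells with the least swirling possible, and dispense 1 mL per tube slowly.
4. Supply roughly one laminin bead for every ten cells. Cut the incubation to a fixed ten minutes at 170 rpm. Your half hour is too long, as shaking activates cells in about a quarter of an hour.
5. Recover the beads with a magnet and give them one gentle wash. Treat them with 1 M NaOH for twenty minutes, take them out, and read OD600 against your own cell-number calibration. This measures attachment plus aggregation.
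6. For each age, run triplicates from two or more cultures under three conditions, all in growth medium. Leave U untouched, spin and resuspend S, and treat V like S before vortexing it for one minute at 2,500 rpm.
7. Include empty-vector cells and an amyloid-impaired mutant, neither of which should be activated.

Answer your question by comparing U between ages. S/U shows the distortion from pelleting, and V/U shows how inducible each culture is overall. Your own ratios matter because the evidence on pelleting covers only one strain and spin setting.

Should phosphate buffer prove essential, perform a mock exchange using the culture's own medium first. Adopt that transfer only if binding agrees with U closely enough to resolve the age difference you care about.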